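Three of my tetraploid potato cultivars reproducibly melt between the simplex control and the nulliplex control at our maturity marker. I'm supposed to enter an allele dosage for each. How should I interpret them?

My best bet is that they are simplex with a primer-site mismatch, but leave dosage as unresolved for now. A tetraploid has no whole dosage between nulliplex and simplex, and potato is full of neighbouring SNPs. A mismatch on the chromosome carrying the scored allele, sometimes even at a primer's 5' end, can under-amplify it and pull the curve toward nulliplex. Alternatively, they could carry an extra variant between the primers. Differences in DNA quality or mixed samples are less likely.

Re-extract from single plants and rerun beside identically prepared controls at matched concentrations. If the shift persists, Sanger sequence all three and both controls using primers outside the original pair, which reveals both kinds of variant. If a primer site varies, move that primer and revalidate.

Sanger peak heights only approximate dosage, so confirm with KASP or digital PCR designed around any new variants. If the database cannot wait, enter missing values with a note rather than rounding.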